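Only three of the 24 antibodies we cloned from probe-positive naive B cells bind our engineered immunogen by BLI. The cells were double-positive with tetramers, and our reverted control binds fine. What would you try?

My best bet is that many are too weak for your BLI format. Tetramers can recover cells with affinities of tens of micromolar or worse, and your reverted control may bind far more tightly, especially if you engineered against it.

1. Restore avidity first. Capture each IgG and test the sorting tetramer at about 50 to 200 nM, alongside epitope-knockout and irrelevant tetramers. Antibody-coated beads read by flow also work. For specific binders, titrate SEC-purified monomer to 50 µM with reference subtraction.

2. Look for reagent binders in that same experiment. Binding to the irrelevant tetramer points to streptavidin, tag, fluorophore or general stickiness. Two colors don't exclude shared components, so add a decoy tetramer and a knockout-negative gate next time. Binding to both immunogen and knockout, but not the irrelevant tetramer, indicates an off-target epitope.

3. Check the remaining negatives for poor sensor loading, PCR errors or mispairing, and re-express with the second light chain if the well contained one.

If you index sorted, see whether your three binders were brightest relative to surface immunoglobulin, and gate accordingly. Compare all 24 sequences with your intended class too. Weak, specific clones with the right features are valuable selection reagents for improving the immunogen. Until they're confirmed, base precursor frequencies only on validated binders.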